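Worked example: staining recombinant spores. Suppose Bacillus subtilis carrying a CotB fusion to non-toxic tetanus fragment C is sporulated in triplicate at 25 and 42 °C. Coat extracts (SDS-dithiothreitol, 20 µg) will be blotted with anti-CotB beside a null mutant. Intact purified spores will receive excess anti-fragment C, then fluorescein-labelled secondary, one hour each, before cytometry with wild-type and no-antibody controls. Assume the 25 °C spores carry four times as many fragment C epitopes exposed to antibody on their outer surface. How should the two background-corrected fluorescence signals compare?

Antibodies are too large to penetrate an intact spore coat freely, so cytometry reports the fragment C accessible at the surface. With both antibodies in excess and an hour for each step, about the same fraction of exposed epitopes should be occupied in both samples. Each bound primary then recruits, on average, the same amount of fluorescein. The blot measures extractable CotB, including buried protein, and need not give the same ratio.

Could sporulation temperature distort the comparison by changing the coat itself? It can alter autofluorescence and nonspecific binding, but these add to the specific signal and are removed by subtracting the background of stained wild-type spores made at the corresponding temperature. Any effect on how much fragment C is buried is already included in the stated fourfold difference in exposure.

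Crowding could compress the ratio if neighbouring antibody complexes obstructed one another. However, a spore has a few square micrometres of surface, so even several thousand fusion molecules would lie roughly 20 to 40 nm apart on average. That leaves room for antibodies about 10 to 15 nm across, making substantial compression unlikely.

Specific fluorescence should therefore be approximately proportional to exposed epitope number. Compared on a linear scale at the same instrument settings, the 25 °C spores should give about four times the background-corrected signal of the 42 °C spores.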